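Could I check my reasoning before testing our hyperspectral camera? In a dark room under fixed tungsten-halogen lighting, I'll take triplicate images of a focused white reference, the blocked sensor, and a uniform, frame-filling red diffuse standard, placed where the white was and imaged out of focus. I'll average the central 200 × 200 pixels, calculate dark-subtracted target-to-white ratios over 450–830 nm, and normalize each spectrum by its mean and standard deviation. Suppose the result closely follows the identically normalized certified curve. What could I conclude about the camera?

If this test were to mislead you despite tidy triplicates and a good match, the cause would have to be something that repeats in every capture or vanishes in the analysis. The first candidate is the focus difference between white and target. Defocus mixes light from neighbouring points, but on a uniform, frame-filling standard those points have the same spectrum, and your central patch is well away from the edges. Refocusing could alter the effective aperture slightly, but that scales all wavelengths almost equally and drops out on normalization. To matter, it would need a strongly wavelength-dependent effect, which is implausible here.

The second candidate is the normalization itself. Subtracting the mean and dividing by the standard deviation removes any constant offset and gain. A camera reporting half the true reflectance plus a flat background would match just as well as a perfect one. That leaves a claim about shape intact, but for absolute accuracy you would need to compare the unnormalized ratios, allowing for the white's own reflectance.

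The third is how little fine structure a red standard has. Its spectrum is mostly one broad rise between two plateaus. A wavelength error of roughly ten nanometres should visibly displace that edge, whereas a shift of a nanometre or two, or modest spectral blurring, could pass unnoticed. This matters only if you go on to claim that the camera measures narrow features accurately.

Your plan is sound, and the defocus needs no correction. A close match would show that, with white and dark correction under this lighting, the camera recovers the relative shape of a broad reflectance spectrum over 450–830 nm, averaged over the centre of the field, with the red edge in about the right place. Absolute reflectance, fine spectral resolution and spatial performance would be separate tests.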